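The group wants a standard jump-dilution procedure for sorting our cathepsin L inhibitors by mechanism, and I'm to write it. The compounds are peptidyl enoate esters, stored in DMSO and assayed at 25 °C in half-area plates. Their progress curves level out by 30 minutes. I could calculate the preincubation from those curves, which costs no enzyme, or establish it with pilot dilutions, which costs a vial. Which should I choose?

The calculation would use the speed of one process to decide how long another is allowed. If the second is slower, cases that would get there eventually are counted as failures. Microbiologists run into this when they read antibiotic plates at the usual 20 hours and miss survivors whose colonies take 40.

A progress curve counts all inhibited enzyme, including any that could still be released. Dilution asks how much stays inhibited, and that fraction is my late colony. It can keep growing for hours, probably as tight complexes turn covalent. The free option could build false "reversible" calls into future runs.

I'll spend the vial, since progress curves can't supply this interval for mild Michael acceptors. The pilot will hold 100 nM enzyme with 500 nM ester for 1 and 12 hours before 100-fold dilution into substrate at five times Km. Each duration gets its own aged vehicle and reference inhibitors. Because analogues vary, both times will stay in the procedure, and nothing gets listed as reversible unless its recovery is substantial and undiminished at the later one.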